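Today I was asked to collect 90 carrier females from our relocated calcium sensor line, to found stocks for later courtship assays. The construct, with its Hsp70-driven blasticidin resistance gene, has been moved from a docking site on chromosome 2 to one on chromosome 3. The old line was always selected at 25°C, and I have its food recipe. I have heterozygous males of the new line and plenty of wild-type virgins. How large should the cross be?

I cannot size it until I know that carriers survive at this site. Leaky Hsp70 expression can give blasticidin resistance at one location and fall short at another, probably because less protein is made. The old recipe might kill my carriers, and diluting it might admit their non-carrier siblings.

So I will vary dose and induction together. The cross and our wild type each get vehicle and several doses, heated or unheated, with four vials for each combination. Heating means half an hour in a 37°C bath, three-quarters submerged, on days 1, 3, 5 and 7 after setup. That schedule is workable, though not a proven optimum.

After counting through day 21, I will look for the lowest dose with no wild-type survivors and a cross yield near half that of vehicle under matching heat. PCR should find only carriers. If unheated vials manage this, I can skip the bath.

My vial count is then 90 divided by (matching vehicle yield × ¼ × carrier survival), plus spares. The courtship flies will be reared without drug or heat, since behavioural effects are not established.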